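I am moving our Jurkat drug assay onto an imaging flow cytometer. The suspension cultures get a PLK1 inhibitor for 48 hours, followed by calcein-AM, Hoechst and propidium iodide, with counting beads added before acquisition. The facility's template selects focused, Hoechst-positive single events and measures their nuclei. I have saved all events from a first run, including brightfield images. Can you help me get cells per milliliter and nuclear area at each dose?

Replace the Hoechst gate with one based on the cell body. After mitotic disruption, cells may have fragmented or undetectable nuclei yet still exclude propidium iodide. The template could discard them as debris, making the drug appear to remove more cells than it does.

Judge focus and single cells from brightfield, without demanding roundness. Accept calcein-positive or propidium-positive bodies, flag those visible only in brightfield, and tally clumps separately. Build an independent DNA mask within each body, retaining small pieces, and classify the nucleus as intact, fragmented or undetectable. Sum the pieces for nuclear area, entering a missing value when there are none.

Cells per milliliter equals (cell events / bead events) × (beads added / milliliters of culture sampled). At every dose, report that concentration and each nuclear class divided by all cells. Present area alongside the undetectable fraction.

Your inhibitor may not cause signal loss, so score image galleries blind, including vehicle. If nearly all bodies contain one nucleus throughout, the template will do. If not, try another DNA dye after fixation, because efflux or poor uptake could also explain dark nuclei.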